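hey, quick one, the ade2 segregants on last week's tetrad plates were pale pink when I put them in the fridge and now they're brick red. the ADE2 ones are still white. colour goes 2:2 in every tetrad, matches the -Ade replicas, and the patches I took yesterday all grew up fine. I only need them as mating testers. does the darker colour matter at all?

No, it doesn't matter, and they're fine to use as mating testers. Cells lacking Ade2 accumulate an intermediate of adenine synthesis in the vacuole, where it oxidises to a red pigment. The colour builds as colonies age and use up the adenine in the plate, and it keeps deepening in the fridge, so going from pale pink to brick red in a week is normal. With 2:2 segregation, matching replicas and healthy patches, there's nothing you need to recheck.

Just use yesterday's patches, since fresh cells mate best. Mix each with the partner strain on YPD, leave at 30°C for four hours to overnight, and replica plate to a medium on which neither parent can grow alone. Diploids should appear in a day or two. Include each parent by itself as a negative control, and if you haven't yet assigned mating types, cross them to known MATa and MATα strains first.

If the partner is also ade2, the diploid will stay red and still need adenine, so select using other complementing markers and include adenine in the plates. With an ADE2 partner, the diploids will be white.

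For the ones you're keeping, freeze a stock of each mating type in 15% glycerol. Adding about 40 mg/l adenine to your YPD keeps them paler and growing a little better. When restreaking on plain YPD, pick a typical red colony, as the occasional white one is usually a petite or has acquired another mutation in the adenine pathway.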